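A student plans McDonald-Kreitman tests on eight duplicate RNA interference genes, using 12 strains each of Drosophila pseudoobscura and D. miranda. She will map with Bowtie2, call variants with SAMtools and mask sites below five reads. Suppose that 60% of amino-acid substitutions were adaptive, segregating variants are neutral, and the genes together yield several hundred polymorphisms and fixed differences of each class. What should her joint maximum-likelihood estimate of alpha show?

Her estimate should be close to 0.6, with a 95% interval of roughly 0.5–0.7, clearly above zero.

With neutral segregating variants, the ratio of nonsynonymous to synonymous polymorphisms gives the ratio expected among fixed differences without adaptation. If 60% of amino-acid substitutions were adaptive, the divergence ratio will be about 2.5 times that, giving alpha = 1 − 1/2.5 = 0.6.

A different set of 12 strains would contain somewhat different variants, and many rare ones will be missed. However, neutral variants of both classes are missed in the same proportion, so their ratio is preserved. With several hundred counts in each class, sampling adds only modest scatter around the true value.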